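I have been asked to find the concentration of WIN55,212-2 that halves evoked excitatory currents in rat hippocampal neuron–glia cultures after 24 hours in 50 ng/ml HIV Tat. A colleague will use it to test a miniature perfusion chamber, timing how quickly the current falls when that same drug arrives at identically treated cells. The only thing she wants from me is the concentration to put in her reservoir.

Tat and WIN together make me pause. At excitatory synapses in these cultures, one form of Tat, and possibly others, weakens responses to 2-AG and THC while the WIN curve looks untouched. Anyone using WIN to declare CB1 healthy needs to compare 2-AG curves and THC responses in treated and control dishes first.

Am I declaring anything of the sort? No. She will apply WIN to Tat-treated cells, and I will measure WIN on Tat-treated cells. Nothing is being inferred about another ligand or about endogenous signalling. Even a large loss of 2-AG sensitivity would leave my answer correct, so the ordinary curve is the right experiment.

Tat results are not uniform across labs, so I will check the WIN sensitivity of our own dishes instead of borrowing a number.

First, I will treat cultures from several platings with her Tat lot, on her schedule, and match her recording solution and temperature.

Second, I will evoke excitatory currents at 0.1 Hz, which I will ask her to use too, and wait for a stable baseline. Vehicle-only recordings will reveal any rundown.

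Third, I will apply WIN in rising steps from about 1 nM to 1 µM, keeping the solvent constant and letting each response level off. Half-maximal inhibition may lie near 8 nM, so I want several points around there.

Fourth, I will calculate the fraction inhibited and fit I = Imax × C^n / (EC50^n + C^n), where C is concentration and n is the Hill slope. Halving the current means I = 0.5, which matches the EC50 only if maximal inhibition is complete. Provided Imax exceeds 0.5, her concentration is EC50 × [0.5 / (Imax − 0.5)]^(1/n).

Finally, I will confirm that value on fresh treated coverslips. I am going ahead with WIN alone and sending her that concentration.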